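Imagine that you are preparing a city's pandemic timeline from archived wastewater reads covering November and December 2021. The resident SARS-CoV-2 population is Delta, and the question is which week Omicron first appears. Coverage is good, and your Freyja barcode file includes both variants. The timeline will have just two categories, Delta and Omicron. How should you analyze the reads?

Wastewater reads pool many genomes, so we distinguish lineages by the mutations that separate them. When those are few, as between parent and child, root barcodes misallocate abundance, and it pays to fit haplotypes with WEPP before summing by lineage. But look at our two categories. Dozens of mutations separate Omicron from Delta, and both are in the reference file. Swapping abundance among Delta's own sublineages leaves the answer untouched, and you should expect the same arrival week from either tool. Run Freyja as usual and date the arrival from its Omicron total.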